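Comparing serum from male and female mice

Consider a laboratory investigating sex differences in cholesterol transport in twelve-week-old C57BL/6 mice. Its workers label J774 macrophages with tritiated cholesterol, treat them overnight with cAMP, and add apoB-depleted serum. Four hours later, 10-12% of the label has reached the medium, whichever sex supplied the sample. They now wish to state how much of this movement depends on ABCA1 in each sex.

Run every serum on cells that received no cAMP, alongside the treated cells, and subtract the untreated result from the treated one. Expect nearly all the efflux to cancel. The remainder, which serves as the estimate of ABCA1 activity, is typically around 1 percentage point and may lie anywhere from 0 to 2.

This surprises workers trained on human serum, whose expectations can be several times too large. For mice, assigning even a third of the total to ABCA1 is probably excessive. A scarcity of pre-beta HDL, the transporter's lipid-poor acceptor, is one possible but untested reason.

So small a remainder demands care. Use three or more wells per condition, express medium counts as a percentage of medium plus cell counts, and remove the appropriate serum-free blank before subtracting. Average the animals' differences within each sex, including those below zero, and show both totals as well.

These figures are provisional, and your own measurements should replace them. Do not rely on them for animals with substantially changed HDL, such as human apoA-I transgenics.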